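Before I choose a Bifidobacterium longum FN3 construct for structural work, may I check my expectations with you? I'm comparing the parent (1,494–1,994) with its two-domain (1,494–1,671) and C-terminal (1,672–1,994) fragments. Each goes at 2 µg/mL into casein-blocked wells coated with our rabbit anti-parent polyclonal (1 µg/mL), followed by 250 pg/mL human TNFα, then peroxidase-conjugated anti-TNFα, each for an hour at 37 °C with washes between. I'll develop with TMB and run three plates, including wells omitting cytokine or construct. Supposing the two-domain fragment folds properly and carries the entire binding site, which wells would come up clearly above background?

The obvious expectation is that two sets of wells turn blue: parent plus TNFα and two-domain fragment plus TNFα. Signal needs an unbroken chain of capture antibody, construct, cytokine and conjugate, and on your assumption only those two constructs can complete it.

What could undo that is the capture step. Your antibody was raised against the parent, so if it failed to recognise the two-domain fragment, a perfectly good binder would wash away and look negative. But that would require almost the whole polyclonal response to be directed at the C-terminal region, or at surfaces found only in the intact protein. Your fragment is 178 of the parent's 501 residues, over a third of the immunogen, and we are supposing it folds properly. Two folded bacterial domains should offer a rabbit several epitopes, and it is unlikely that all would overlap the TNFα site. Complete failure would be a serious possibility with a monoclonal or a short peptide, but I wouldn't expect it here.

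Could capture simply be too sparse? At roughly 20 kDa, 2 µg/mL of fragment is about 100 nM, enough to load most of the antibodies that recognise it. Those are a subset of the ones that recognise the parent, so the fragment may give less colour, and I wouldn't read the ratio of absorbances as a ratio of affinities. That should alter the strength of the signal while leaving the pattern intact.

So the obvious reading holds. Across your three plates, expect the parent and two-domain wells that receive TNFα to be clearly above background, with the C-terminal fragment, no-cytokine and no-construct wells at background. That result would make the two-domain fragment your natural choice for structural work.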